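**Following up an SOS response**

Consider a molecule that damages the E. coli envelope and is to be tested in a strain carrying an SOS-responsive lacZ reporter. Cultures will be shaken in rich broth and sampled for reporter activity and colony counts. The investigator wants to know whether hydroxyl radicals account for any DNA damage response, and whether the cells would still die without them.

Adding the iron chelator dipyridyl answers this question only if it actually suppresses radicals. In at least one E. coli strain grown in air, it instead increases the killing, DNA break signal and radical probe signal caused by membrane-active SM10. Dipyridyl alone does not reduce viability, so the standard control looks reassuring. Because laboratories obtain different outcomes with different compounds, validate it for each molecule.

Cross solvent and compound with 0, 250 and 500 µM dipyridyl in three independent cultures. Record counts, reporter activity and signal from the hydroxyl radical probe HPF, subtracting no-dye backgrounds. Reject the test if dipyridyl worsens survival or fails to lower HPF signal. Otherwise, protection indicates a possible radical contribution. Absence of protection remains inconclusive unless the signal reaches baseline.

Whatever the outcome, compare aerobic and anaerobic treatment without chelator. Inoculate sealed vials of argon-purged broth from anaerobic starters, and verify that an obligate aerobe cannot grow. Reduced killing is only suggestive, because oxygen removal alters metabolism. If killing and SOS induction both persist with little HPF signal, report that neither requires reactive oxygen, although it may contribute in air, and look for another SOS trigger.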